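Dear colleague,

Anyone testing promoters in cotton might take the bacterium that carries the reporter gene for a mere courier. In fact, infection induces wound genes, especially with the strains that, for unexplained reasons, deliver the strongest signal. Apparently normal promoter activity may partly be a reply to infection.

Cell biologists make a similar assumption about moving cells to a new dish. Bone precursor cells respond with hours of stress signalling, possibly because spreading stretches their membranes, so an afternoon's untreated controls are already disturbed. In each field, getting the cells ready changes them.

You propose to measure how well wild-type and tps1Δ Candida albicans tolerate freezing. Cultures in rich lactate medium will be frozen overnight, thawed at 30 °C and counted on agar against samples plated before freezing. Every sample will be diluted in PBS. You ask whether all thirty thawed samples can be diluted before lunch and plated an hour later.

That timetable treats a preparatory step as a pause, but living cells go on reacting, and their reactions enter your data. Your buffer is the counterpart of the infection and the replating. These mutant cells lose viability within 20 minutes in PBS, apparently through hypoosmotic shock. Since thawed samples would wait longest, I'd expect the mutant to look more sensitive to freezing than it is. And whereas the bone cells recover if left for a day, waiting won't revive yours.

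Equal waits wouldn't settle it, either. Your unfrozen reference cancels the loss only if thawed cells tolerate dilution just as well, which we don't know.

Before fixing the schedule, hold thawed and unfrozen cells of both strains in PBS, growth medium and 1 M sorbitol for your longest realistic delay. Compare each count with that from medium. Use sorbitol throughout unless its recovery is poor, work in small batches with both strains in each, and plate every batch promptly, before you go to lunch.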